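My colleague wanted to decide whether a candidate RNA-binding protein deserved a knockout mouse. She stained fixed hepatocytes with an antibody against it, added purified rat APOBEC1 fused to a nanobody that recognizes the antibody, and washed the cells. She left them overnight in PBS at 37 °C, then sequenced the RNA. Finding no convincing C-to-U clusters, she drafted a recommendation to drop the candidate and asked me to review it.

The recommendation is premature, because the enzyme was probably switched off all night. PBS contains about 140 mM NaCl, and editing by a purified APOBEC1 fusion can fall below Sanger detection at 75 mM, or at 25 °C.

She should first incubate 1.2 µM fusion with 0.1 µM test RNA for 16 hours at 37 °C. The buffer should contain 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM NaCl, counting carryover. Roughly a quarter edited indicates success. Since labs report mixed results, she should check her own preparation at 50, 75 and 150 mM too, alongside a no-enzyme tube.

In cells, she should titrate the fusion around 1 µg/mL, binding and washing in ice-cold PBS to hold editing back. Two cold low-salt rinses and a night in that buffer at 37 °C then release it. She should keep clusters shared by three replicates, subtract buffer-only clusters and assess enrichment against a no-primary control before deciding about the mouse.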